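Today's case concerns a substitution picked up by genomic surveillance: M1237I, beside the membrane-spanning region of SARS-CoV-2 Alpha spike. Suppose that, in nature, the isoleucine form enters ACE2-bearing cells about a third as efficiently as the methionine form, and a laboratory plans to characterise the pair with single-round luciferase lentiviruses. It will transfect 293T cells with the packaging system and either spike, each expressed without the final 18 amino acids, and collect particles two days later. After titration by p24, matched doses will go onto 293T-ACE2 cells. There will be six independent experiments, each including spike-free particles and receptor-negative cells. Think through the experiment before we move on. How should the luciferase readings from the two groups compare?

I'll start with whether the construct still contains what is being tested. Spike has 1,273 residues, so removing the last 18 leaves it ending at 1,255. Position 1,237 remains, along with the transmembrane segment and the neighbouring cysteine-rich stretch that is palmitoylated and supports fusion. The substitution therefore keeps its immediate surroundings.

The deletion does remove the ER-retrieval signal, sending more spike to the cell surface where lentiviruses bud. Could that conceal the difference? It could if isoleucine acted mainly through that distal signal or through coronavirus-specific assembly with the M protein. But the stated defect is in entry, and a residue at the membrane boundary could readily affect anchoring or fusion in either kind of particle. Abundant spike and ACE2 might soften the defect, but erasing a threefold gap would require that step to stop being limiting almost entirely, and I have no particular reason to expect that.

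Next I consider the dosing. Matching p24 equalises capsid, and so approximately particle number, without equalising spike per particle. If isoleucine reduces spike incorporation, that will properly contribute to lower entry per particle, and a blot of pelleted particles could distinguish it from impaired fusion. Both preparations share the same core and reporter, so events after entry should be equivalent. At non-saturating doses, luciferase should be roughly proportional to successful entries, with the spike-free particles and receptor-negative cells defining background.

I expect the isoleucine particles to give clearly lower readings, roughly a third of the methionine signal after background subtraction, with both well above the negative controls. The exact ratio may shift somewhat in this surrogate system, but the design should recover the direction and approximate size of the difference.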